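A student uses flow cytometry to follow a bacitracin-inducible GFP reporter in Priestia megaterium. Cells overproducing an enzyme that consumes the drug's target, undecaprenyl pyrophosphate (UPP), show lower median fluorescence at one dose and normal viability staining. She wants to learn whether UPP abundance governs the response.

**Does dimmer fluorescence answer her question?**

No. Overproduction can halve output nonspecifically, even in viable cells.

**What should she measure instead?**

She should accumulate UPP by deleting its main phosphatase, titrate bacitracin in mutant and parent, scale each curve to its own range, and compare fitted half-maximal doses. More target should mean less drug is needed.

**Which outcome would be convincing?**

The half-maximal dose should fall for bacitracin but hold steady for inducers binding other targets. Laboratories report mixed results, so she should check that complementation reverses the shift.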